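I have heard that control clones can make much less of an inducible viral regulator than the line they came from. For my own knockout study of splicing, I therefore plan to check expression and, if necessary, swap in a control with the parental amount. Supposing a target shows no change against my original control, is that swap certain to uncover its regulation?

No. The shortfall itself is real: induced Cas9-only BCBL-1 clones have much less ORF57 than parental cells, for reasons that remain obscure, and still support lytic replication. That a shortfall conceals targets is only a possibility. A better control also won't undo compensation in the knockout, the likeliest reason K8 splicing persists in that line.

What you can count on is finding out whether your control is low. Induce parent, control and knockout side by side, then read the control's band against graded amounts of parental lysate, with a marker confirming induction. Measure your target and several accepted ones in each culture as inclusion divided by inclusion plus exclusion.

The swap looks promising when the control is low and the parent alone departs from the knockout. In that case, try re-expressing the regulator in the knockout over a range reaching the parental amount. If instead the control is normal or all three splice identically, begin with acute depletion in the parent, which gives cells little time to adjust. Make the swap if splicing follows the restored dose, using parental cells when no clone comes close.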